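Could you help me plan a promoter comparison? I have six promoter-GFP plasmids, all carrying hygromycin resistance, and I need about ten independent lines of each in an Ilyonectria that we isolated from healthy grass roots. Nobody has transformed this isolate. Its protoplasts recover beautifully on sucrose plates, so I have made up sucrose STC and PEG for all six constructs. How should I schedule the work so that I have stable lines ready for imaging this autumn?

Your schedule depends on getting transformants, and sucrose buffers may give you almost none. The sugar that best supports regeneration can fail during DNA delivery. In Ilyonectria, mannitol can yield tens of times more transformants, so settle the buffer with one plasmid first.

1. Make 100 mL of STC from 20 g mannitol, 0.735 g CaCl₂·2H₂O, 5 mL of 1 M Tris-HCl (pH 8.0) and water. It is nearly saturated, so warm it and watch for crystals. Make sorbitol and sucrose versions too.
2. Prepare 20%, 40% and 60% PEG4000 in each buffer. Mannitol with 40% is the likeliest winner, but the evidence covers very few isolates. Run all nine pairings in triplicate, since the wrong PEG level can hide the right sugar.
3. Digest 72-hour mycelium with 20 mg/mL driselase and 10 mg/mL lysing enzyme in 0.7 M NaCl for 2–3 hours at 30 °C. Divide one pool of protoplasts among the buffers at 2 × 10⁷/mL.
4. Mix 200 µL with 10 µg plasmid and leave it on ice for 30 minutes. Slowly add 1 mL of the matching PEG solution and wait another 30 minutes.
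5. Recover overnight at 20 °C in TB3, which contains 3 g yeast extract, 3 g casein hydrolysate and 220 g mannitol per litre. Embed every sample in TB3 agar with 10 µg/mL hygromycin, then move colonies to 25 µg/mL.
6. Use the pairing with the most transformants for all six constructs. Divide ten by its yield per tube to estimate the tubes needed for each, and add spares.
7. Book imaging for after six subcultures, when you can confirm the lines by PCR and fluorescence against the wild type.

Your sucrose plates deserve a separate trial after mannitol STC, although better regeneration may not translate into more lines.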